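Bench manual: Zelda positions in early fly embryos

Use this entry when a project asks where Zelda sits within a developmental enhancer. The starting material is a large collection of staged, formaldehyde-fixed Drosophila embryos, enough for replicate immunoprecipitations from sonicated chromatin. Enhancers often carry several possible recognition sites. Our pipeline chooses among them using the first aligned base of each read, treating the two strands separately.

The customary shortcut is on-bead tagmentation, which seems as though it should cut nearer the protein. Instead, it can lengthen inserts and mix forward and reverse starts across the site, erasing the pattern our pipeline needs. Reserve it for finding enriched regions.

1. Sonicate every batch equally short, since break positions limit precision.
2. After ChIP, elute, de-crosslink and purify. End-repair, A-tail, add adapters with T4 DNA ligase and PCR-index. Ligation is the essential choice because it records the original breaks.
3. Clear adapter dimers without losing the informative short inserts, and read both ends to obtain sizes.
4. Run a pilot, because few factors have been tested. At isolated motifs, subtract background and divide forward-left plus reverse-right ends by all ends in the window. Clean separation approaches 1, while complete mixing gives 0.5.
5. Measure the lobe spacing d, move each strand inward by d/2, and smooth, so that both contribute to one summit.
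6. Leave neighboring motifs unresolved when their spacing is below the uncertainty shown by replicates and summit-to-motif distances.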